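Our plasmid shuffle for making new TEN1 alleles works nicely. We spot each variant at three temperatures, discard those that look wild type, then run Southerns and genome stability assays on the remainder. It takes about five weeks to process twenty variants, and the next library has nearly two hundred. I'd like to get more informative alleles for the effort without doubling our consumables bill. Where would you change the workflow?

I'd put a cheap telomere length screen ahead of the Southerns and stop discarding variants on growth alone. Ten1 mutants can grow normally with substantially altered telomeres, so you may be losing your best separation-of-function alleles.

- Shuffle in 96-well format, with two independent transformants per variant, and pin at your three temperatures. Include wild type and a known mutant on every plate.
- Passage everything equally, ideally for 75 to 100 generations after 5-FOA, because length changes take time to develop.
- Screen by telomere PCR on quick DNA preps. Pilot it on variants you've already blotted, and flag failed reactions, since very long telomeres amplify poorly.
- Pin onto hydroxyurea too, and use a patch version of your stability assay if it has a selectable readout. Include the normal growers, since a mild capping defect can leave long, hypermutable single-stranded DNA in a minority of cells. Native CAN1, about 33 kb from a telomere, may detect this in ten1 alleles, so pilot canavanine replicas of patches grown at each temperature.
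- Group variants by phenotype and structural position, then take about thirty through Southerns and quantitative assays. Favor those with one defect but not another.

Pinning should save enough plates to offset much of the PCR cost. If telomere PCR proves temperamental, run one Southern lane per variant and replicate only the hits.

Check protein levels in the finalists, since an unstable protein tells you less than a stable one missing a function. Freeze the arrays before shuffling, so you can recover sick alleles without their suppressors.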